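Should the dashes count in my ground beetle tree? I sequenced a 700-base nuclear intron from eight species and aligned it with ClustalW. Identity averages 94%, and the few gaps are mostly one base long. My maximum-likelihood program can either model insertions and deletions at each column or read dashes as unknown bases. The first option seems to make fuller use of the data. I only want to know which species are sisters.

Best answer: Read them as unknown, which means treating gaps as missing data. Even at 94% identity, ClustalW can squeeze unrelated bases into one column. A column-by-column indel model assumes those bases share ancestry and invents a history to explain them. That can cancel its whole advantage for branching order and leave it a few percent behind, although so small a margin is uncertain for any one intron. If you later want relative branch lengths, reconsider the indel model, because its advantage on scores that include lengths can survive ClustalW alignment.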